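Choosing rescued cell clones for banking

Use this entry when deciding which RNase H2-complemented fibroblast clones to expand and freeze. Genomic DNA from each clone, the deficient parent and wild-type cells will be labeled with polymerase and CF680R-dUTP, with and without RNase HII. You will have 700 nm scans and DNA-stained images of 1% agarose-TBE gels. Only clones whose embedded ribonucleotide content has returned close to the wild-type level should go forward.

The tempting shortcut is to load the reactions as they are and bank clones whose bands resemble wild type. But CF680R-dUTP contains fluorescent impurities, some of which migrate with DNA. With a shared background B, a true ratio C/W reads as (C + B)/(W + B), which is nearer one, so partial rescue can look more complete than it is. The impurities appear consistently, though experience is limited and their contribution to the signal isn't established.

1. Test each dye batch with DNA and the standard amount of dye, without polymerase. Run this unpurified beside the weakest sample, because any fluorescence around its DNA band reveals signal that needs no incorporation.

2. Digest and label each DNA in one tube, and prepare a matched tube without RNase HII. The partner accounts for nicks that were already present. Include another polymerase-free control.

3. Stop the reactions and pass all of them through P30 gel-filtration spin columns. Do this every time with CF680R, since the gel cannot remove material that travels with the DNA.

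4. Run the gel, scan at 700 nm and inspect the column-treated polymerase-free lane first. It tells you whether cleanup succeeded. If background persists, postpone selection and try another batch or dye.

5. Stain the gel and divide each band's fluorescence by its DNA signal. Otherwise, poor column recovery could make a clone look rescued.

6. Subtract the normalized value without RNase HII from the value with it. This isolates the ribonucleotide-dependent signal. It cancels background only when that is equal in both values, so it does not replace step 3.

7. Measure mixtures of deficient-parent and wild-type DNA. A linear response shows that intermediate levels can be read in proportion.

8. Express each clone relative to wild type, because the assay gives relative values. Bank the closest clones once the cleanup is confirmed and the weakest samples stand above background.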